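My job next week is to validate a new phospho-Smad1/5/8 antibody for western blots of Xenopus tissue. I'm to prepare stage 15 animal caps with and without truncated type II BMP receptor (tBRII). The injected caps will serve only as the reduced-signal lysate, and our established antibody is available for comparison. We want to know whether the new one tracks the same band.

I should think about what tBRII does before relying on it. In caps it suppresses Activin/Nodal signaling along with BMP signaling. That matters whenever someone credits a change in genes or fate to BMP inhibition alone. Since results aren't consistent between labs, I'd check both phospho-Smads in our own caps before making that kind of claim.

Here, though, the lysate only has to contain less phospho-Smad1/5/8, and the established antibody will tell me directly whether it does. I'm not assigning any biological outcome to a pathway, so the ordinary control will do.

First, I'll inject 500 pg of tBRII RNA with tracer into each cell at the two-cell stage, and give siblings tracer alone.

Second, I'll cut caps at stage 9, culture them until intact siblings reach stage 15, and lyse equal numbers on ice with protease and phosphatase inhibitors.

Third, I'll load matched amounts on duplicate blots, including a short dilution series of control lysate so that I know the signal is in the linear range. One blot gets the new antibody and the other gets the established one.

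Fourth, I'll probe for total Smad1 and a loading control, so that I don't mistake an underloaded lane for reduced phosphorylation. I'll also run a phosphatase-treated sample, prepared without phosphatase inhibitors, as I would for any phospho-antibody.

Finally, I'll compare band position and normalized intensity between the antibodies. At this dose I expect the signal to fall by roughly half, so a remaining band in the tBRII lane is no reason to reject the new one.

There's no need to hunt for a selective dose or replace the RNA with a drug. I'll use tBRII as planned and accept the antibody if it detects a phosphatase-sensitive band of the right size that falls in step with our established antibody's signal.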